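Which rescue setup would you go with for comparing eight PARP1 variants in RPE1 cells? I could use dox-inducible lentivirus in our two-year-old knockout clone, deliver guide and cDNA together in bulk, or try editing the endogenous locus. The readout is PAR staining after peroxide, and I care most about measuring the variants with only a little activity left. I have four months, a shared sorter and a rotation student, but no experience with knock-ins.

Go with the inducible lentivirus in your knockout clone, since weak variants need a clean background. Bulk editing leaves PARP1-positive cells, and eight first-time knock-ins are unrealistic in four months.

1. Reconfirm the knockout and check that wild type rescues.
2. Transduce at an MOI below 0.3, including empty vector and E988K, which cannot make polymer. Sort once on a constitutive marker, as hTERT RPE1 is often puromycin resistant.
3. Titrate dox to parental PARP1 levels, then try 0.5 to 1 mM fresh peroxide for 10 minutes. Costain PARP1 to compare nuclei at matched expression across three experiments. Set zero with E988K, since PARP2 might contribute more without PARP1 protein, making weak variants look dead against vector. That's uncertain here, so compare both controls and use either if they agree.
4. Add a PARG inhibitor arm to reveal weak activity, knocking down PARP2 if the vector background rises.

If the old clone rescues poorly, derive two fresh ones. Save knock-ins for following up one or two variants.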